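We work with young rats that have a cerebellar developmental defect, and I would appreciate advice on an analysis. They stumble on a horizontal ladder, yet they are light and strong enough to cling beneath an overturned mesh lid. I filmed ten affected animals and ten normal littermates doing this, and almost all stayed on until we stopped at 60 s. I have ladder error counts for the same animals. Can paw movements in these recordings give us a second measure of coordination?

Score hanging by the forelimbs alone as a possible sign of competence, and score brief halts as a possible sign of impairment. In mice, healthy animals let their hindlegs go far more readily, while ataxic ones hold on and pause. Treating every detached paw as an error could therefore rank your rats backwards, and your fall times are too near the limit to help.

Ask a blinded colleague to count occasions when the hindpaws leave the mesh with the forepaws attached. Keep separate tallies for forelimb releases, which have no assumed direction, and for obvious misses or grip loss causing an immediate fall. Count the halts and total their length. Pilot a minimum of about 1 s on coded recordings, then fix it, since requiring 3 s could remove many. Divide by hanging time if durations differ.

The mouse evidence is slim and may not transfer to rats. Within each group, calculate Spearman correlations with ladder errors. Releases should accompany fewer errors and halts more. If releases accompany clumsiness or early falls, they may be failures.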